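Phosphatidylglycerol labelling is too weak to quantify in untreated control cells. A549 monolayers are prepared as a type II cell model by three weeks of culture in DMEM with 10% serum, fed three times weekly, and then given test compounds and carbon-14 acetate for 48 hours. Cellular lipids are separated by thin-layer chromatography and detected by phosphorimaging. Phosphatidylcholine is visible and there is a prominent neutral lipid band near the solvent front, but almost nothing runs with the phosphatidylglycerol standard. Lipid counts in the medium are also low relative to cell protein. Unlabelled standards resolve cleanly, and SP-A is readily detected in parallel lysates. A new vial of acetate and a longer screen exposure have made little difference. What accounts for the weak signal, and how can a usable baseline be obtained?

The likeliest cause is the three weeks of culture. In unpassaged A549 cells, lipid secretion peaks at about a week and PG synthesis dwindles to almost nothing, probably through crowding stress. SP-A and stored neutral lipid can be abundant in declining cultures, so neither establishes maturation. Your labelled PC and neutral lipid show that acetate uptake and detection work.

Seed low-passage cells at about 3,000 per square centimetre in low-glucose DMEM with 10% serum, feeding as before. Add compounds and label on day 5 and harvest on day 7. The best day is uncertain and PG may be stronger earlier, so first compare harvests on days 4, 7 and 10. Measure PG counts per mg protein and as a fraction of phospholipid counts. Check unlabelled wells with annexin V and propidium iodide, since dying cells release lipid.

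Serum lipids may also be reducing new fatty acid synthesis. Label in serum-free medium with 0.5 µCi/mL acetate, rising to 1 to 2 µCi/mL if needed. Run a phosphatidylinositol standard too, since PI and PG compete for a precursor. If PI dominates, try low-inositol medium during labelling, with any serum dialysed.

Basal secretion is low, so establish the cellular baseline first, pooling wells if necessary. Then test release with 100 nM PMA for three hours in fresh medium.

A549 cells are relatively poor in PG even at best. If it remains too faint, measure it by LC-MS or move to freshly isolated type II cells.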